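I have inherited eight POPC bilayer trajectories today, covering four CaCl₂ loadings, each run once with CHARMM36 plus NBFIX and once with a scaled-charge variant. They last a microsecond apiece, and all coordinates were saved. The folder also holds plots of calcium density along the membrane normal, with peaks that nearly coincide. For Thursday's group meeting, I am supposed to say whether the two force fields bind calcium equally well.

Those peaks cannot settle it. NBFIX suppresses direct coordination while hydrated calcium lingers at the same depth, so it could be binding far less. In every frame, I will count ions within 0.325 nm of any phosphate or carbonyl oxygen, using periodic distances and counting each ion once. I will divide the average by the lipids in both leaflets and plot that against bulk concentration, which is 55.5 M times the calcium-to-water ratio farthest from the bilayer. If we add phosphatidylserine later, its carboxylate oxygens go in too, and NBFIX may no longer bind less.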